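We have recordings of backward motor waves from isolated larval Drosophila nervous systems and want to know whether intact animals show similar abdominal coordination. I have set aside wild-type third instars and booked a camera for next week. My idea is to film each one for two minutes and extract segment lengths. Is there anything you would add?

Tie one strand teased from multistrand dental floss around each larva's thorax, and keep it on throughout the recording. Otherwise, under 1% of your footage will show backward movement, and prodding offers only a passing stimulus. The persistent constriction produces runs of 3–10 backward waves, from which you should select those without bending. Try the tightness on spare larvae, aiming for a visible indentation with intact cuticle and continued peristalsis. Abdominal phases should be close to those of isolated preparations, though support is modest, so check against your recordings using fractions of a cycle.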